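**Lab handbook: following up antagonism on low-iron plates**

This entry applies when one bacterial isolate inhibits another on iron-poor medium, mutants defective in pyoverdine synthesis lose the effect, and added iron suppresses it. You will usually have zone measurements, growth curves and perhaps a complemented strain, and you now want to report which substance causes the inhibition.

These results show dependence on a pathway. Other antimicrobials may need its machinery or signals, and iron turns off the same pathway that the mutation disrupts. Steps 1 and 2 matter most.

1. **Assay pure pyoverdine at realistic doses.** Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile and remove the solvent. Confirm purity by HPLC, because other metabolites can come along. Use the original indicator and agar, bracket the producer's own level, and include solvent and iron-saturated controls. Faint inhibition cannot account for a large zone.

2. **See whether production and activity separate.** Measure both in several low-iron media, such as glucose minimal and casamino acids, and examine inactive mutants for pyoverdine. Plenty of pyoverdine without inhibition suggests it is insufficient. Test extracts on one agar, since medium affects indicator sensitivity.

3. **Track the active material.** Extract cells and supernatant from the active medium with ethyl acetate. Save the aqueous phase, which retains pyoverdine. Take reversed-phase HPLC to 100% acetonitrile and hold it there, because very hydrophobic inhibitors may emerge only then. Assay every fraction, with the mutant processed alongside to reveal which activities need the gene.

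4. **Remove other candidate pathways.** Delete lipopeptide synthesis genes, for example. A reduced zone that persists points to several contributors.

5. **Match the claim to the evidence.** Name pyoverdine when realistic concentrations reproduce the inhibition and activity purifies with it. If iron loading then removes the effect, sequestration is supported. With only mutant and iron results, report a requirement for the gene and low iron, with the compound unidentified.

Siderophores often are the inhibitor. Evidence for the alternative is narrow, its frequency is unknown and shared machinery remains a hypothesis, so let these tests decide for your isolate.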